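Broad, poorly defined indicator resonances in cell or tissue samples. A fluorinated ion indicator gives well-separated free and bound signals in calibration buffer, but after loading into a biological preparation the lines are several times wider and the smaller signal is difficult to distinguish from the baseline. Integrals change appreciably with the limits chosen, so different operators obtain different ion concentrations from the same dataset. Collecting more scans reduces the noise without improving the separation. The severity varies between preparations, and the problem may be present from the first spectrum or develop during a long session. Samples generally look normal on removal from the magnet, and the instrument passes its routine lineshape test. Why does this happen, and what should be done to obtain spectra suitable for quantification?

The likeliest cause is field inhomogeneity from the sample itself, through settling, bubbles or deoxygenated haemoglobin. Check the water line or an inert reference. If that is also broad, remove bubbles, shim on the sample, and keep it oxygenated and evenly suspended, using perfusion or agarose threads for long sessions.

If only the indicator is broad, suspect protein binding or intermediate exchange between its free and bound forms. Compare buffer and lysate at the experimental temperature. Broadening only in lysate suggests binding, which may require another indicator, while exchange broadening disappears with saturating ion and lessens on cooling. Improvement with TPEN implicates paramagnetic metals.

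Acquire short blocks, discard deteriorated ones, and fit both peaks using one fixed baseline and lineshape protocol. If the smaller peak remains uncertain, report a concentration limit.

For red cell calcium uptake with 5FBAPTA, wash, lyse and record at 37 °C, counting the broad, probably protein-associated peak near 7.3 ppm from free indicator as calcium-bound. Room temperature hides it.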